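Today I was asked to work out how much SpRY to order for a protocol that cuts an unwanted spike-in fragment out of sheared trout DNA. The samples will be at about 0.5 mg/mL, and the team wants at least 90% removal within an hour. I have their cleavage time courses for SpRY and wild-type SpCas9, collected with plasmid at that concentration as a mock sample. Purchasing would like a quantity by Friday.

Sheared genomic DNA can inhibit Cas9 far beyond what the same weight of plasmid does, so I can't size the order from these curves. SpRY might cut nothing detectable. Even wild-type could start briskly and stall well short of 90%.

I'll run separate plasmid and trout dilution series, from 0.01 to 0.5 mg/mL plus a blank, and fit unnormalized fraction cleaved for both plateau and rate. The plateau decides whether our goal is reachable. Evidence beyond sheared salmon DNA is thin, so I'll order only once our own material reaches 90%, diluted if necessary.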